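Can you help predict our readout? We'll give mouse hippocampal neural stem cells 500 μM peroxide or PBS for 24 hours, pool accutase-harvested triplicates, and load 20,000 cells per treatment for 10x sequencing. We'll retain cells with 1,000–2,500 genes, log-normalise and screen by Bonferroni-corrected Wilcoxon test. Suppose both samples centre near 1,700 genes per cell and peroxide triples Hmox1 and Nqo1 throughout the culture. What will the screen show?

The first thing I'd check is whether your gene-count window selects different cells from the two treatments. A ceiling of 2,500 genes would be troublesome in deeply sequenced cells, or if peroxide shifted one distribution towards a boundary. With both centred near 1,700, you should retain the bulk of each sample. Because induction occurs throughout the culture, trimming the tails or losing some damaged cells won't remove the response.

Sparse detection is the other consideration, especially for Nqo1, which may read zero in many cells. Loading 20,000 cells should leave very roughly 6,000 to 12,000 per treatment after recovery and filtering. Even if a gene were detected in only 2% of controls, tripling would bring that to nearly 6%. With 8,000 cells per group, that is about 160 versus 470 positive cells, comfortably beyond a Bonferroni threshold of roughly 2.5 × 10⁻⁶ for 20,000 genes. Baseline detection would need to fall to a few per thousand before power became doubtful. Do check your software's minimum-detection setting, since a 10% cutoff could exclude such a gene before testing.

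I'd expect both Hmox1 and Nqo1 to come out clearly upregulated, with very small adjusted p-values, more cells with detectable transcript and higher average expression. The underlying log2 fold change is about 1.6, although the reported value may be smaller depending on pseudocounts and how means are calculated. Remaining zeros in treated cells will mostly reflect sampling, so they shouldn't be read as a non-responding population. Since the triplicates are pooled, the p-values describe these two pools rather than variation between cultures, but the screen should correctly recover both inductions.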